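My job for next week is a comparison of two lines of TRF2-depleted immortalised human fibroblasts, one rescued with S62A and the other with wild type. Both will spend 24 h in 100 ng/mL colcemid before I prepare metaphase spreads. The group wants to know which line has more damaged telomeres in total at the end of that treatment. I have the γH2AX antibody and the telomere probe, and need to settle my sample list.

Ser62 makes me pause, because these mutants protect interphase telomeres in such fibroblasts yet show metaphase foci by 2 h. If I were calling an early count interphase damage, or subtracting it as a baseline, I would need to score untreated nuclei and keep the counts apart.

But the request is for the total at 24 h. I subtract nothing and claim nothing about when the foci formed, so spreads are enough. I will stain both lines together, count telomeric γH2AX foci per metaphase and report the two totals.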